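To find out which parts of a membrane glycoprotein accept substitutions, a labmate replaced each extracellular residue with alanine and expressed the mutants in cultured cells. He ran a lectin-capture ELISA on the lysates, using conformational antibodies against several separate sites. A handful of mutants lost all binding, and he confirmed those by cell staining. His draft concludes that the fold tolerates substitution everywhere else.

The conclusion rests on the mutants he never retested. Confirming failures cannot uncover defects that the ELISA missed, and the number of apparently misfolded mutants can depend heavily on how the antigen is presented.

He should run the passing mutants through flow cytometry on fixed, permeabilized cells. If he must sample, he should include conserved and buried positions. Both assays need to be in the linear range, with wild-type staining above five times background. After subtracting mock from all signals, he should express each as a percentage of wild type and exclude constructs with tag expression under about 40%. One rule then applies to both datasets: possible global misfolding means that all conformational antibodies fall below 50%.

Next he should label each mutant as retained in both, impaired in both, or format-dependent, and group the labels by structural region. Agreement in most regions does not vouch for the remainder. Reproducible conflicts call for an independent readout, because staining is fallible too. Until then, the draft can say only that these mutants retained antibody binding after solubilization and lectin capture.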